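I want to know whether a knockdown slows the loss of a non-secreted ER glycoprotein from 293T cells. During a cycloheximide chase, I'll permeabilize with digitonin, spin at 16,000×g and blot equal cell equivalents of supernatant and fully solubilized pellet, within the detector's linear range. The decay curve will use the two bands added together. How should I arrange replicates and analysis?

Saturated bands would be most people's first worry, but you are working in the linear range.

Fractionation also raises the possibility of crediting one compartment with another's contents. Transport vesicles stay in a 16,000×g supernatant, and their cargo inflates estimates of cytosolic arrival. That may well happen in your tubes. It matters only when the answer depends on which fraction holds the protein, though, and you are adding the fractions. Whatever the supernatant gains, the pellet loses.

Keep the single spin. Start with three independent chases, running knockdown and control side by side each time. Normalize each summed signal to its own time zero, fit a decay rate for each chase, and compare the paired rates as measures of total protein loss.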